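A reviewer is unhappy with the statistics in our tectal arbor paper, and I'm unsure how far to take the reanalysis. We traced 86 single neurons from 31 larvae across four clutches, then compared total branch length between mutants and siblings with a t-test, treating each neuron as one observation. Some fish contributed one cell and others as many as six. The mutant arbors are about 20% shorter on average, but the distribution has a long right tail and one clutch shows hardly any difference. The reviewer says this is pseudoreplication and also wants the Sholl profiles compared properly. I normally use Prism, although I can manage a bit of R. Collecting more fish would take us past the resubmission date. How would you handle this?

The reviewer is right, but reanalysis should suffice. In R, using lmerTest, fit lmer(log(length) ~ genotype + clutch + (1|fish)), with unique fish IDs. This accounts for unequal cell numbers, and logging handles the tail. Exponentiate the genotype coefficient and its confidence limits to report a length ratio.

Keep the weak clutch and plot each clutch separately, showing cells and fish means. As a cross-check or Prism fallback, run a genotype by clutch ANOVA on each fish's mean log length.

For Sholl profiles, use glmmTMB to fit a negative binomial model with clutch, genotype interacting with a spline of radius, and neurons nested within fish. More simply, analyse area under each curve like length, though this loses shape information.

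If significance disappears, report the interval and soften the claim.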